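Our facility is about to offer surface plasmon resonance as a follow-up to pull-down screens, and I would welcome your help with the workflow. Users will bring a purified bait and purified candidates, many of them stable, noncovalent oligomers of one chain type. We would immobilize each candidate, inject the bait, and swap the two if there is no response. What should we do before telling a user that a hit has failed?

Give any nonbinding oligomer a brief pH pulse, verify the expected loss of surface signal, and test it again. Commercial glutathione S-transferase on a chip binds truncated prostacyclin synthase only after such a pulse halves its immobilized signal. With intact protein, that interaction is missed in both orientations. The effect is not established for other pairs, but wherever it applies, your swap would just produce a second blank.

1. Amine-couple the candidate beside an unrelated dimer. Try light activation and low density to favor attachment through one subunit, and write down both immobilized signals.

2. Inject bait at up to 25 µM and, separately, an unrelated protein. Keep acidic regeneration out of this stage. Candidates that already bind can go straight to ordinary analysis.

3. Otherwise, pulse both surfaces and return to running buffer. An unvalidated first choice is 10 mM glycine for 30–60 seconds at pH 3, moving toward pH 2 only if necessary.

4. Measure what remains. An oligomer of n identical subunits held by one of them should retain 1/n, so a dimer should keep half. If it does not, the test is unresolved, and you should change the coupling or pulse and repeat.

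5. Reinject bait at 0.1–1 µM, increasing if needed, and match those concentrations with the unrelated protein.

Acid can leave proteins sticky, so call the response nonspecific if the control dimer or the injected control gains comparable binding. If the drop is correct but the bait still fails, report no detected direct binding and lower the priority. An indirect partner or damaged subunit would look the same, so leave the hit on the list.

When only bait and candidate gain concentration-dependent binding, keep the hit provisionally and request a monomer made without the pulse, such as a mutant with verified folding. A negative leaves the hit unconfirmed, since mutation can alter the site. If it binds specifically, report the monomer as a direct partner in vitro.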